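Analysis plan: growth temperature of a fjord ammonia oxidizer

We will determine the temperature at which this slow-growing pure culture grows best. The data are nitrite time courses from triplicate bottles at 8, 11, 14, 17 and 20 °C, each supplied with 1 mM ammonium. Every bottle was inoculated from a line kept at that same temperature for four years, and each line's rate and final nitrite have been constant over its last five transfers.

We will take the temperature with the highest mean rate in this batch as the optimum. Each bottle's rate will be the slope of ln(nitrite) against time during exponential growth, and we will report the spread among triplicates.

A single batch can mislead when cells have just been moved to a warmer incubator, because they may start quickly and then weaken over successive transfers. Our lines have already held their rates at their test temperatures for more than three passages. These rates are therefore sustainable, and no further passages are scheduled.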